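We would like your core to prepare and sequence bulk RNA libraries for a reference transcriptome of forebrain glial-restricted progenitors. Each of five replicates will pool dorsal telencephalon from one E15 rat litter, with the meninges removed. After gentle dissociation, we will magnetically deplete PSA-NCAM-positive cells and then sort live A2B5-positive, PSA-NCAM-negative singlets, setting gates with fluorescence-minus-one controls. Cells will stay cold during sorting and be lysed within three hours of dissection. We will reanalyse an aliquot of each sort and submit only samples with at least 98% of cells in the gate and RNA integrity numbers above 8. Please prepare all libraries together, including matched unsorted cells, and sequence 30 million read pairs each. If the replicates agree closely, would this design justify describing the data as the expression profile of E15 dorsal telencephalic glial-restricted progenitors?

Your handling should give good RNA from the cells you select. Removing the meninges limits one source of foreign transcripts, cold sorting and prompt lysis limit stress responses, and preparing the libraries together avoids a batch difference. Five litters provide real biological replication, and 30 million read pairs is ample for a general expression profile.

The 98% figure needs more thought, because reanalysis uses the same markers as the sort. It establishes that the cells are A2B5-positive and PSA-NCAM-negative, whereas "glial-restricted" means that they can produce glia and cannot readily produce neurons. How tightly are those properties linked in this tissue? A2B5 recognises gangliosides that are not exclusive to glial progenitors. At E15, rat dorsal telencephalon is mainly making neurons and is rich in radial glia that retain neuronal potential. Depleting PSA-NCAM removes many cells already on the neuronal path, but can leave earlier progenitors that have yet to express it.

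It also leaves a great many cells that are already neurons. You could not tell that from the marker definitions, but the few experimental data on this region at this age suggest that around three quarters of the gated cells are postmitotic neurons. You can see your own proportion by staining an aliquot for βIII-tubulin. Your libraries would probably be mostly neuronal, however pure the reanalysis and however close the replicates, so I would not give them the proposed name.

I would remove the neurons before sending us RNA. Plate the sorted cells on fibronectin and laminin in serum-free DMEM/F12 with N2 supplements and 10 ng/mL bFGF, and grow every replicate for seven days with two passages, discarding whatever fails to attach. Neurons are lost under those conditions while the progenitors grow. Repeat the stain on a sister culture before lysis, and address the radial glia by confirming that the cells make glia but no neurons when given the chance.

We can then sequence them as you propose, provided you call them culture-expanded progenitors and make no claim to have captured their state at dissection.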